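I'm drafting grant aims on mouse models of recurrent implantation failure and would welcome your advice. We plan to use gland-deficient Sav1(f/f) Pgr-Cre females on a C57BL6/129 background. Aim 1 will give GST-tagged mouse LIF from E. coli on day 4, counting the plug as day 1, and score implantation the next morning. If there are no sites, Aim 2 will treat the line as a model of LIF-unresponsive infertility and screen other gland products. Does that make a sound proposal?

Rewrite Aim 1, because its schedule would send Aim 2 after a false premise. This uterus responds weakly to progesterone and approaches receptivity about a day late. LIF fails on day 4, even with estradiol or extra progesterone, but restores attachment on day 5.

Inject 50 µg of your LIF intraperitoneally at 09:00 on day 5. On day 6, give 100 µL of 1% Chicago Blue in saline intravenously and count sites. Budget for vehicle-treated mutants, since some implant unaided.

Make decidualization a separate endpoint. Even with normal site numbers, Bmp2 and Wnt4 are reduced and vessels enter the normally avascular primary decidual zone. Compare day 7 mutants with day 6 controls to match time since attachment.

If you need decidual markers at control levels, propose induced diapause in both genotypes, with ovariectomy on day 4, daily progesterone from day 5, and estradiol plus LIF on day 9. Rescue to term is not established, so promise attachment and decidual endpoints, and build Aim 2 around late receptivity and impaired decidualization.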